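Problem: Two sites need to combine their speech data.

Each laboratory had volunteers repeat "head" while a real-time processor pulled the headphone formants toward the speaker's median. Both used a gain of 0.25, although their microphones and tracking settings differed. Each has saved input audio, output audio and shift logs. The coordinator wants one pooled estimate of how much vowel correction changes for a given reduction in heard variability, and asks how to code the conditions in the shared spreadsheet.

Likely difficulty: Coding both sites as a 75% reduction assumes that the processors delivered what was requested. Formant estimation and filtering add errors that can outweigh a quarter of an already small deviation. Even gain 0 can leave roughly half. That figure comes from a single implementation, and delivery at 0.25 is not established, so the sites could differ from it and from each other.

Remedy: Run all input and output audio through the same independent offline tracker. The logs cannot substitute, since they contain requested shifts. Average both channels over 40–60% of each vowel and convert each formant with c = 1200 × log2(F / baseline median), using offline medians for that speaker, vowel and window. Calculate D = sqrt(c1² + c2²) per trial and R = mean heard D / mean produced D per speaker.

Enter 1 − R as the measured reduction, and report it by site before pooling. Inspect the tracks too, because offline errors and constant offsets can inflate R. Using 75% when less was removed would understate the response per unit of reduction.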